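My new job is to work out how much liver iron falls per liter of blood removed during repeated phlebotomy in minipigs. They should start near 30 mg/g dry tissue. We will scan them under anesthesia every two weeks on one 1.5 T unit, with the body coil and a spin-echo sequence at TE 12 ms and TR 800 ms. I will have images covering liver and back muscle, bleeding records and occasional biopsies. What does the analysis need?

The depletion slope depends on the iron estimates, so I need to get the conversion right first. My reflex would be to divide liver by muscle to cancel the scanner's arbitrary scale. But for minipigs at TE 12 ms, TR 300–1000 ms and no more than 34 mg/g, the quotient fits biopsy worse than plain liver signal. That is established for one 1.5 T body-coil setup at minimum, and ours is similar. At TR 800 ms I would expect to give up a few hundredths of R², which is modest but avoidable. Bleeding will only take the animals further below that iron limit.

First, I will lock the coil, gain and timing, and include a phantom in each session. A calibration in raw units only works while the scale stays put, and drift could mimic depletion.

Next, I will take the mean of a 10 × 10 mm patch of even liver, avoiding vessels and artifacts. I will measure a matching patch of paraspinal muscle on that slice for checking.

Then comes the main step, which is to fit ln(biopsy iron) = a + b × liver mean, with no muscle term.

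To test that choice, I will gather biopsy-matched scans from several sessions. I will set aside every scan from one pig, fit on the rest and predict the missing pig, rotating through them all. I will do the same with the ratio. If its errors are no larger, or if liver and muscle rise and fall together between sessions, I will keep the ratio after all.

Finally, I will exponentiate the predictions and regress each pig's iron on cumulative blood removed, giving a slope in mg/g per liter. I am writing liver signal alone into the analysis plan as the default input to those slopes.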